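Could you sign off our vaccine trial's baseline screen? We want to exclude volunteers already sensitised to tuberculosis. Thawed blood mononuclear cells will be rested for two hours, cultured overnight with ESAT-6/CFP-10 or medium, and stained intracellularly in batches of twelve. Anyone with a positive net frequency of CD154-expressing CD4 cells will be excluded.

Your rule treats any excess over a control as recognition. Where the control reads high, chance and non-specific activation can each supply that excess. Here that could cost you many eligible volunteers: overnight CD154 alone can greatly overcount sensitisation, flagging perhaps half of those negative by interferon-gamma release assay (IGRA). The evidence is thin, other labs' findings vary, and the cause is unsettled.

Before starting, add IFN-γ, TNF and IL-2, and score cells positive for any of them. Require a significant increase over medium, at a false discovery rate no higher than 0.01, together with at least three times background. Pilot both readouts on local IGRA-positive and IGRA-negative donors. Because the strict rule misses some weak responses, include an IGRA in the eligibility screen too.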